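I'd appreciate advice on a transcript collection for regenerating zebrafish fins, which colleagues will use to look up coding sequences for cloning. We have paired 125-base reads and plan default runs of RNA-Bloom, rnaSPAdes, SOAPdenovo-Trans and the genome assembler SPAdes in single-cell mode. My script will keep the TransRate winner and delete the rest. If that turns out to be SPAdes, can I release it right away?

A quick release could give your colleagues fragments of genes that a deleted assembly held intact. TransRate favors lean assemblies and can prefer one with under half a competitor's full-length genes. RSEM-EVAL favors complete assemblies, including heavily duplicated ones. Across model animals and plants, their rankings run almost counter to each other on average, so your script's metric would largely settle the outcome.

First, keep all four and calculate both scores with the same reads and a common length floor, such as 200 bases. The conflict appears in some labs' results more than others, so check whether either front-runner does badly on the other score.

Second, run rnaQUAST against the annotated zebrafish genome. For cloning, concentrate on genes recovered almost whole in one contig, and on false joins, which can be plentiful in either score's favorites.

Third, compare redundancy using duplicated BUSCOs (conserved single-copy genes) and TransRate's uncovered-base fraction, without a fixed cutoff.

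Release the assembly that best combines intact genes with modest redundancy, and include both scores in its documentation.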